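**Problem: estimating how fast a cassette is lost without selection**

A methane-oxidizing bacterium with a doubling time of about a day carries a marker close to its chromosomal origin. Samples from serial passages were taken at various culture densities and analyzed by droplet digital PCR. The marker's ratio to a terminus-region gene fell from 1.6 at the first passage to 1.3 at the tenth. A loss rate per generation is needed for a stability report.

**Action.** Remeasure before fitting a rate. Replication enriches origin-proximal DNA, sometimes substantially even at this growth rate, and differences between harvests can mimic loss.

Assay every extract against a single-copy gene within 10 kb of the marker, outside the homology arms and vector. Calculate λ = −ln(negative/total droplets) and follow λ_marker/λ_neighbor across passages. Use stage-matched wild type to measure baseline scatter (native site/neighbor) and positional bias (neighbor/terminus). Neither a fixed correction nor an older culture reliably removes the bias. Fit a loss rate only if marker/neighbor declines beyond that scatter.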